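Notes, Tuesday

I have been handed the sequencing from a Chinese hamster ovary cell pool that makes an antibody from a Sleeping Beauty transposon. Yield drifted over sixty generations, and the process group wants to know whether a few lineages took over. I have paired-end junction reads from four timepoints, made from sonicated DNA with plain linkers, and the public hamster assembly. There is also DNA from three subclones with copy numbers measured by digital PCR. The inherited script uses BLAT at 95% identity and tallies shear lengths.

My first worry is that these cells may differ locally from the assembly. Every read from an insertion shares its flank, so that cutoff could delete the very lineage I am looking for and inflate the others.

I will use BWA-MEM without an identity cutoff, requiring three exact genomic bases at the junction and 60 aligned bases. Reads in repeats will need high mapping quality, with the threshold set from the subclones. I will list ambiguous hits separately and merge positions within about seven bases.

Counting is my second worry. A big clone exhausts the possible shear lengths, and even after correction, three quarters of a culture can look like half. I have no molecular tags, so I will compare each site's share of reads with its share of lengths. If a leader is much lower by lengths, I will favor reads, allowing for PCR bias.

The evidence for all this comes from one cell line, so I need my own check. Each subclone with k copies should show k sites near 1/k. Once all three do, I will fix the settings for every timepoint.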